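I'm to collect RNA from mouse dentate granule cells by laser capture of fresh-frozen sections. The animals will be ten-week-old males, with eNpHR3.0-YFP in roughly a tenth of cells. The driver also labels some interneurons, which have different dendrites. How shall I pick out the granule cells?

Whatever guides me must endure drying and solvents. I'm tempted to write off the existing label, but detection needs only a remnant, and plentiful or tethered signals often leave one. The supposedly fragile bond between ubiquitin and cysteine can still be identified by mass spectrometry after boiling, given abundant material and no reducing agent.

My YFP is tethered to a multipass pump. Swapping it for a nuclear label would hide the dendrites and let interneurons into my sample.

This fusion is known to keep its outlines, while soluble reporters vanish on air-drying. For somata alone, I could pilot soluble tdTomato, embedded fresh and kept frozen until rapid dehydration. I need shape, so I'll keep these mice. I'll air-dry five minutes, give 30 seconds each in 75%, 95% and 100% ethanol and a minute in xylene, then choose by dendrites at 40×.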